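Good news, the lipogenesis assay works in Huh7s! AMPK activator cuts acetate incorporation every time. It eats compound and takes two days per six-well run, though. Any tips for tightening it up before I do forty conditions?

Nice! I'd move to 24-well plates, which cuts compound use about fivefold. Start with roughly 80,000 to 100,000 cells per well, and treat the next day in 400 µL. Assuming you're using carbon-14 acetate, try a 30 to 60 minute pretreatment followed by a two-hour pulse at about 1 µCi/mL. Keep serum and cold acetate as they are, since changing them shifts potency and counts.

Run one bridging plate first, with vehicle, a half-maximal dose and a maximal dose. If inhibition matches your six-well result, replicates agree within about 15%, and vehicle counts are at least ten times background, carry on. If counts are low, label for four hours or use 12-well plates. Settling on the lowest dose that gives strong phospho-ACC saves compound too, and limits the energy stress that some direct activators can add at high doses.

Extraction is where you'll save time. Wash with cold PBS, extract in the wells with 3:2 hexane:isopropanol, transfer to vials, dry and count. Test a spare plate for solvent tolerance, and keep saponification only if you need fatty acids specifically. The residue can be dissolved in 0.1 M NaOH for protein normalization.

Forty conditions in triplicate fit on seven plates, each with its own vehicle and reference activator triplicates. Prepare dilutions in a deep-well block, stagger plates by ten minutes, and freeze the washed plates to extract together. If these are forty different compounds, screen at one dose and save full curves for the hits.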